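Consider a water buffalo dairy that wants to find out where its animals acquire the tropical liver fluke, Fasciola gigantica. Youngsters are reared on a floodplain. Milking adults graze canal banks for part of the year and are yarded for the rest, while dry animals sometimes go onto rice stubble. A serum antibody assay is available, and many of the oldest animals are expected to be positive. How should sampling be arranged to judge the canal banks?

Start with how a positive arises. An animal swallows fluke cysts, develops antibodies over the following weeks, and can keep them while the flukes live and for some time afterwards. An old animal's result can therefore reflect the floodplain, the stubble or the banks, in this year or an earlier one.

In some heavily infected Danish dairy cattle herds, old cows are positive for Fasciola hepatica without evident current transmission, probably because flukes acquired as heifers survive for years untreated. In buffalo, treat this as a risk to check.

Let A be the fraction positive before the grazing season, and p the chance that a negative animal converts during it. If positives stay positive, the final fraction is:

P = A + (1 − A)p.

When A is large, P is large even if p is zero, so one survey cannot reveal current transmission. Antibody levels and faecal tests alone cannot supply the missing dates. But among animals chosen for being negative, A is zero and P equals p. The steps follow from that.

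1. Reconstruct each age group's grazing and treatments, including rearing and dry periods.
2. Before grazing begins, identify untreated, seronegative adults, including some destined for the stubble. Identify negative youngsters as well.
3. Record every animal's grazing, fresh forage and other exposures, such as wallows.
4. Retest after yarding. About four weeks is the allowance in cattle, so confirm the interval for your buffalo assay.
5. For each exposure group, estimate p as the number converting divided by the number retested, n. With independent infections, the chance of seeing none is (1 − p)^n, so make n large enough to catch a rate that matters.

Adult conversions implicate the banks once other exposures are excluded. No conversions means low risk that season. If only youngsters convert, try concentrating control on them first and keep retesting negative adults. If adults also convert, extend control to them and their grazing.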